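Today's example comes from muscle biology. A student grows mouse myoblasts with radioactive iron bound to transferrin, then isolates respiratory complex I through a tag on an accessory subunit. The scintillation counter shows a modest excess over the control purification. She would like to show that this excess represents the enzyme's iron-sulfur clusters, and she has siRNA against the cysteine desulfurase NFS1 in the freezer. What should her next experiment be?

She should knock down the subunits that hold the clusters, covering all of them. Why not NFS1? Without core assembly, cells sense starvation and pile iron into mitochondria, where it can contaminate a purification. Her counts could climb while the clusters vanish. Removing the holders can erase the signal without that overload. She must verify comparable lysate radioactivity per milligram, look for input-normalized counts approaching the control, and blot for disassembly. Experience differs between laboratories, so she should test whether NFS1 depletion actually raises cellular iron and control-bead counts in her myoblasts.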